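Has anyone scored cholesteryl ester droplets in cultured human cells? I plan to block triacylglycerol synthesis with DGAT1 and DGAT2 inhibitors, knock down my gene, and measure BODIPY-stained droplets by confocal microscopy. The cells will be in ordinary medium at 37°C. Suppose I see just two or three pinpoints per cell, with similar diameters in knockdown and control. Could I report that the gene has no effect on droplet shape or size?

Not yet. In any organism, sparse droplets near the resolution limit leave little room to see a morphology change.

In budding yeast storing only steryl esters, even seipin loss can look mild at 30°C. Growing those cells at 37°C gives more droplets and a pronounced defect, probably partly through extra steryl ester. Whether your cells hide defects in the same way needs checking, and the yeast result gives you no reason to turn up your incubator.

Count droplets per cell and compare their diameters with your microscope's resolution. If they are as scarce and tiny as you describe, try raising steryl ester supply directly, for example by loading cholesterol complexed with methyl-β-cyclodextrin while keeping the inhibitors on. Pilot a few doses and check viability, since this isn't a proven fix for your line.

Include seipin-depleted cells under identical conditions. Compare full size distributions, because tiny and giant droplets can cancel in a mean, and inspect any clusters your software rejects. Report no detectable effect only if the seipin control is clearly abnormal. Otherwise, call the result inconclusive.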